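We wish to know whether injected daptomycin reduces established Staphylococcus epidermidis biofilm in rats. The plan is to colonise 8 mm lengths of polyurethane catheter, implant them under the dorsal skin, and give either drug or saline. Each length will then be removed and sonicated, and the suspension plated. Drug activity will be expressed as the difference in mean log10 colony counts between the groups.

Suppose a control piece yields N bacteria. If a fraction f escapes exposure and a fraction s of the remainder survives, a treated piece yields N[f + (1 − f)s]. Therefore:

Log reduction = −log10[f + (1 − f)s].

With f = 0.5, even perfect killing elsewhere gives only 0.3 log. Whole tubes probably raise f, because they lack flow and fill with host tissue and immune cells. To minimise f, halve them longitudinally before inoculating, then implant them with the lumen downward, touching tissue. The true f is poorly known, so pilot both shapes.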